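Can a binding assay give a signal with no target to bind? It can when binding is inferred from how slowly a fluorescent probe rotates. The DNA and RNA in a cell extract also raise the reading, probably by thickening the sample, and so imitate the protein being sought.

Likewise, a brain region can appear to hear when it does not. Finches played a song often hop about, and movement turns on the same marker gene as listening does. Neither readout identifies its own cause, so samples that differ in a second cause are easily misread.

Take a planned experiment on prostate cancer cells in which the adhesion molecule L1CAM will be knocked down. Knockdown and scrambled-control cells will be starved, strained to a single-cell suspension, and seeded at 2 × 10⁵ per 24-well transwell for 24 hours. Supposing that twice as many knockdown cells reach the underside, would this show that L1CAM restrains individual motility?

Crossing also has more than one cause, and freedom from neighbours may raise it as nucleic acid raises the binding signal. Even strained cells can reaggregate on a full membrane. The stickier controls may simply detain one another, making the knockdown look faster although it is unchanged or slower. Dense assays do not always mislead, and adhesion is only the likely reason when they do, but this result could not settle the question.

Lines that differ in adhesion should be compared at low density and fixed early. Seed 2 × 10⁴ cells beside the dense condition, and sample both lines at 4, 8 and 16 hours. Check before swabbing that sparse cells are mostly single, and use the first countable time. Report each density separately, concluding that L1CAM restrains individual motility only if the knockdown keeps its advantage when sparse.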